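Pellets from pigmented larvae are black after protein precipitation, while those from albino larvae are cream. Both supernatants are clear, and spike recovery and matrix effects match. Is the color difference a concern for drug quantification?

No, the color difference is not a concern in itself. The black material is melanin, which is insoluble and comes down with the protein. Clear supernatants with matching spike recovery and matrix effects show that it isn't interfering with the measurement.

The one thing those checks can miss is drug that bound to melanin in the living fish, because a spike added just before extraction may not equilibrate with the pigment. This matters mainly for lipophilic bases, such as chloroquine. If your drug is acidic, or polar and neutral, I'd carry on as you are.

For a basic drug or known melanin binder, re-extract pellets from dosed larvae of both types, about three pools each. Rinse briefly, sonicate in methanol and water with 1 to 2% formic acid, and add fresh internal standard. If both release only a few percent of the first extract, that is reassuring. If the black pellets release clearly more, adopt the acidified solvent or combine two extractions.

Pigmented larvae can also truly accumulate more drug, especially in the eyes. If they read higher, compare them with the eyes removed, and keep to one pigmentation type within each experiment.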